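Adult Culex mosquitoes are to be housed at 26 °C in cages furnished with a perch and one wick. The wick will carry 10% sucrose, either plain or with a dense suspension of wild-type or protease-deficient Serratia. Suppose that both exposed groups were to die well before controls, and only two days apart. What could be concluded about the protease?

Model answer: The sole source of food and drink is altered in the treated groups. Animals offered enough energy may still go short of another necessity, and their decline then mimics a treatment effect. Thus the high stress hormone of separated, early-weaned mouse pups fed recovery gel possibly reflects poor diet, since pups on moist chow stay near normal.

Here, lack of clean water could hasten death in both exposed groups, making an important protease seem dispensable.

In Aedes aegypti, sparse evidence shows that withholding water costs an attenuated mutant's hosts far more days than the wild type's, compressing the difference. The mechanism is unknown, and in Culex this is only a suspicion, but the protease cannot yet be dismissed. Repeat every treatment with and without a separate sterile-water wick, and count gut bacteria in both conditions. A wider gap with water, at similar gut loads, would suggest that water stress had masked attenuation.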